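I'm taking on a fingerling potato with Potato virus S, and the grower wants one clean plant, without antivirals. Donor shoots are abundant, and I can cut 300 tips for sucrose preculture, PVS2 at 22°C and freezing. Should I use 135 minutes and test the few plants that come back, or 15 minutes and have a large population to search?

The large population is attractive, but I'd be judging a purge by how much it leaves alive. Conditions that are easy on the cells I want are probably easy on those I don't. Fifteen minutes probably carries infected cells through with the meristem, so I could pay for a couple of hundred assays and find no negatives.

I'll go long, with 3–5% regrowth as my target. That direction is an empirical finding, and a thinly supported one: virus S persists after five minutes, after 90–120, and even after 135 unless the tips are frozen. Since regrowth can crash within a quarter of an hour, I'll first bracket 135 with 120 and 150. Then I'll commit the 300 tips, run RT-qPCR at three months, and recheck negatives after three greenhouse months.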